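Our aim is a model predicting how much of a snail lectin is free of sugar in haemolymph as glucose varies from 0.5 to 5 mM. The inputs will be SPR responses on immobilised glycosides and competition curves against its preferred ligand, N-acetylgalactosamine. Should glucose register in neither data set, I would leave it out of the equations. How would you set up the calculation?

These readings arise when protein sticks to a sugar held by a linker, or when a dissolved sugar keeps it off the reporter surface. A sugar that binds only when untethered, at some other site, produces neither signal. Galactose behaves this way with the lectin PHL, although its affinity rivals that of fucose. The frequency of such sites elsewhere is unsettled, and your whole prediction depends on glucose having none.

Get the glucose term from isothermal titration calorimetry. Using one buffer throughout, add twenty 2 µL shots of 50 mM glucose to 50 µM lectin at 25°C. Subtract a protein-free run and confirm activity with N-acetylgalactosamine. Fit Kd, changing concentrations if needed to finish well above it. A featureless run needs repeating at a second temperature, since binding can be almost heatless.

Then calculate site occupancy as [glucose]/(Kd + [glucose]). A Kd of 2 mM would mean 20% to about 70% occupancy across your range, where your model would assume zero.

Include that term if it is appreciable at 5 mM. Omit glucose if both titrations stay flat through that concentration.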